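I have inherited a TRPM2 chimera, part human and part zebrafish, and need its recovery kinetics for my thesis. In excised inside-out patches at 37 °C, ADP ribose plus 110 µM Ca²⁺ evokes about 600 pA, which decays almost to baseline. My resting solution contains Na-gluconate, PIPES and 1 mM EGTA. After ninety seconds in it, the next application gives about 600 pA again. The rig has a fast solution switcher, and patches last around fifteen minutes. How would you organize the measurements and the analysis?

Your second response is as large as your first after only ninety seconds in EGTA. That settles the choice of wash.

The concern with human TRPM2 is that its inactivated state appears to bind Ca²⁺ so tightly that the roughly 1 nM left by EGTA keeps it there. Inactivation then looks irreversible, and partial recovery requires low picomolar Ca²⁺, obtained with 10 mM CDTA without Mg²⁺ or ADP ribose. Despite its human portion, your chimera comes back completely, so you can use the ordinary protocol.

1. Keep your present resting solution as the wash, with no ADP ribose, which can slow recovery. Buffer the pipette solution with 1 mM EGTA too.

2. Include 10 µM dioctanoyl-PIP₂ and 200 µM AMP in every bath solution, to maintain PIP₂ and block endogenous TRPM4-like currents. Hold voltage and temperature constant.

3. Apply 32 µM ADP ribose with 110 µM free Ca²⁺. Record the peak and wait for the decay to level off.

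4. Switch rapidly to the wash for one chosen interval, then measure the peak during a 1–2 s agonist pulse. Start with intervals of 2, 5, 10, 20, 45 and 90 s, in shuffled order.

5. Allow ninety seconds of rest before each new cycle. Check that the first peak remains stable, so that rundown does not distort the curve.

6. Calculate the recovered fraction as (test peak − residual current)/(first peak − residual current), where the residual is the current at the end of the inactivating application.

7. Fit each patch with A × [1 − exp(−t/τ)], where t is wash time. Report τ and the plateau A, which should be near one.

State the buffer and temperature alongside the result, since the time constant describes recovery under those conditions.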